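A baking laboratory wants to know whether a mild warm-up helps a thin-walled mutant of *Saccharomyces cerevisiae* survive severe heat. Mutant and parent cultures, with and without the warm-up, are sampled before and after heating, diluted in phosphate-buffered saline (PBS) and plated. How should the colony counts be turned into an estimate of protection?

The natural move is to divide heated counts by unheated counts and assume that handling cancels. But a colony requires a cell to survive both the heat and the dilution tube.

Let N be the starting live count, s true survival, f the fraction plated and d the fraction surviving dilution. Unheated samples give N × f × d(unheated) colonies, and heated samples give N × s × f × d(heated). Therefore:

Measured survival = s × d(heated) / d(unheated).

Heat injury or the warm-up could change that last ratio, creating or hiding protection. The concern is real for *Candida albicans* tps1Δ cells, which die in PBS, apparently from hypoosmotic shock. Your mutant needs its own check.

Split each strain and treatment among PBS, growth medium and 1 M sorbitol. Hold for 20 minutes or your longest handling time, plate, and estimate:

d ≈ count from diluent / count from medium.

Choose a diluent that keeps d near one throughout, and use it for all samples. If PBS fails, repeat the heating experiment before estimating protection.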